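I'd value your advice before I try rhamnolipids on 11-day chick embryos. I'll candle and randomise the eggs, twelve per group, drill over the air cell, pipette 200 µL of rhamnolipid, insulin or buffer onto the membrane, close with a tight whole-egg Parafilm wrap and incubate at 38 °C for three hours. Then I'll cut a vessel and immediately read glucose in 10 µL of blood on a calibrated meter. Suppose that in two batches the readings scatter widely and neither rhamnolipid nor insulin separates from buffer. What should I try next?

I first ask what the meter sees: glucose in whatever fluid reaches the strip, reflecting everything the embryo has experienced for three hours. Since insulin also fails to separate from buffer, I can't read this as rhamnolipid being inactive. I'd look for something affecting every egg.

Handling and drilling could shift glucose, but a small hole over the air cell is a brief, mild insult shared by all groups. I doubt it would bury an effective insulin dose.

The whole-egg wrap worries me much more. The embryo breathes through pores across the shell, using the chorioallantoic membrane beneath, and tight Parafilm largely blocks that route. As a rough estimate, an 11-day embryo uses several millilitres of oxygen an hour, while its air cell holds less than one millilitre of oxygen. Three hours should therefore cause severe hypoxia and carbon dioxide retention. Stress-driven glycogen breakdown pushes glucose up, while anaerobic consumption pushes it down, and failing circulation impairs drug uptake. With each wrap leaking differently, I'd expect wide scatter even with no active compound present, and a real effect could easily be hidden.

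I'd also consider the drop itself, since allantoic fluid can dilute blood from a cut vessel and oxygen-poor blood can bias some glucose oxidase strips. Dilution could add scatter, but lifting and blotting the vessel should control it, and restoring ventilation addresses the oxygen bias.

So I'd next cover only the drilled hole with a small patch, leaving the remaining shell bare in a humidified incubator. Before using more rhamnolipid, I'd compare buffer and insulin under both patch and full wrap, alongside undrilled eggs, checking heartbeat and blood colour at sampling. I expect patched eggs to give tighter readings and a better chance of showing insulin's fall. If they tighten but insulin still does nothing, I'd check its dose and passage across the shell membrane. I'd retest rhamnolipid only once insulin works.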